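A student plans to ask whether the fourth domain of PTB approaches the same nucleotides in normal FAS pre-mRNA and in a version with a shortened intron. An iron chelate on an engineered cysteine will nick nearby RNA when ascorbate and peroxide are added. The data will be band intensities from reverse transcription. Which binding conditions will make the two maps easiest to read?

Most people would mix only purified protein and RNA. Yet each band combines tether-directed cutting with background, so clarity depends on R = conjugate intensity / mock-conjugated, cysteine-free intensity, both normalized to invariant bands. Purity need not maximize R. PTB cleaves FAS specifically in dilute HeLa nuclear extract, with better contrast on slight evidence.

Therefore, measure R for each transcript with and without 9% extract, 1 mM ATP and 20 mM creatine phosphate, holding RNA and conjugate constant. Background can change, so each condition needs its own control. Choose extract if its cuts are reproducibly more distinct.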